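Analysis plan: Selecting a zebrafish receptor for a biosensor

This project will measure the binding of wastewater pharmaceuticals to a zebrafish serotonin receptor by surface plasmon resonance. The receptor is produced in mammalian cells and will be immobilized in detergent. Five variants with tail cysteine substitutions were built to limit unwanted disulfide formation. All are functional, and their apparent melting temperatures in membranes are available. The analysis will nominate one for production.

Membrane values will neither exclude variants nor assign palmitoylation sites, because a bilayer can conceal the cost of losing palmitate and penalize substitutions that detergent tolerates. All five variants and wild type will be purified into identical running buffer and heated until wild type decays measurably. Ranking will use background-subtracted activity after heating divided by that before heating. Tandem mass spectrometry, without reduction or alkylation, will locate palmitoylated cysteines (+238.23 Da). We will nominate the most stable purified variant that preserves them. Since evidence for rank reversal is limited, we will report both rankings.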